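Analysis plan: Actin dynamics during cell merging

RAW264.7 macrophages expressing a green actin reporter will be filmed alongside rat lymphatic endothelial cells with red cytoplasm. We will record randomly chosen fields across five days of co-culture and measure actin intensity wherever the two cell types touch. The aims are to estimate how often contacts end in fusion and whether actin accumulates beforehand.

Filming in 10% FBS risks capturing almost nothing. With a responsive rat line, double-positive cells stay below 2% of the endothelium in serum but approach a third in BSA medium.

Cells will therefore attach overnight in 5% FBS, be rinsed, and spend five days in serum-free, low-glucose DMEM with 1% BSA. A pilot in both media will check our line through live-cell counts and nuclear staining. Red puncta alone will not count as fusion, since they may be swallowed debris. If BSA yields more double-positive cells, mostly multinucleated with shared cytoplasm, we will film in it.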